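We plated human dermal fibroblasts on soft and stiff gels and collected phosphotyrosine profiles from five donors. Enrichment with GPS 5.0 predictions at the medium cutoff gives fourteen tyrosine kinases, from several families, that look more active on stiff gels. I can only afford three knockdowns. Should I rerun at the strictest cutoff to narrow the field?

That will probably make your candidates harder to separate. With these models, stricter filtering strips away unshared substrates proportionally faster than shared ones, leaving even distant families with similar sets. Your fourteen hits may already represent only a few signals.

First, return to the complete proteome scores and retain documented phosphotyrosines. Make substrate lists at false-positive rates of 15%, 9% and 4%.

Next, build a network for each rate, joining two kinases whenever their intersection is at least about half their union. Mark the families and your hits. Rerun enrichment at the rate that leaves the fewest kinases joined while covering enough sites. I expect that to be 15%.

If links multiply at 4%, temporarily remove the sites assigned to the most kinases and recalculate. Links that dissolve point to a common core. Also see whether sites recorded in more databases attract more kinases at 4%, since a preference for well-studied sites is a plausible but unconfirmed cause.

Finally, count each surviving cluster as one finding when allocating knockdowns. Separation alone does not prove any assignment correct.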